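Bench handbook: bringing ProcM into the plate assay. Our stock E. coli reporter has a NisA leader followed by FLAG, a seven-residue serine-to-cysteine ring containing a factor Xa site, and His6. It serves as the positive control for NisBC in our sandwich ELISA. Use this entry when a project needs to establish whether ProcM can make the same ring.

1. Review tags and linkers for dense charge near the ring whenever the synthetase changes. They are part of the substrate, so a matching leader does not ensure modification.
2. **Build the ProcA-leader reporter with HA and His6.** Acidic, highly charged FLAG can prevent cyclization by the otherwise tolerant ProcM, and the more neutral HA can restore it. Run FLAG alongside, because evidence for this is limited.
3. Capture one tag and detect the other. Report 100 × digested signal / mock-digested signal, since a thioether keeps the tags joined.
4. Omit ProcM, and separately change each ring-forming residue to alanine, to define background.
5. Substitute threonine for serine to limit spontaneous closure. Lower but persistent resistance supports enzymatic cyclization.
6. If readings remain at background, exchange charged tags first, since they can hide a working enzyme. Then check a natural substrate for dehydration, at 18 Da lost per site. Confirm rings by fragmentation, because closure is mass-neutral.
7. Retest the final fusion. On phage, use a linker to pIII's C-terminus, which stays with the cytoplasmic enzymes before assembly.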